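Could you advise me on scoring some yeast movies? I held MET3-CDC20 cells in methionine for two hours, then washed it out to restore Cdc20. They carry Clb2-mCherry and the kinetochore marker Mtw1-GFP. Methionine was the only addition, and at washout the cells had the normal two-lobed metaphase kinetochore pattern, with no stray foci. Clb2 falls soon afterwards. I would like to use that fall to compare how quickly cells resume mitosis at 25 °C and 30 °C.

Yes, use the fall in Clb2. It can be mistaken for recovery after a long nocodazole arrest, when many cells activate APC/C before their kinetochores have reattached. Your cells kept their microtubules, had normally arranged kinetochores, and were simply waiting for Cdc20, so that concern does not apply.

Subtract background, average Clb2 across mother and bud, smooth each trace, and measure the time from washout to the start of sustained decline. Compare those times between temperatures across independent cultures, and report them as the time taken to resume mitosis.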